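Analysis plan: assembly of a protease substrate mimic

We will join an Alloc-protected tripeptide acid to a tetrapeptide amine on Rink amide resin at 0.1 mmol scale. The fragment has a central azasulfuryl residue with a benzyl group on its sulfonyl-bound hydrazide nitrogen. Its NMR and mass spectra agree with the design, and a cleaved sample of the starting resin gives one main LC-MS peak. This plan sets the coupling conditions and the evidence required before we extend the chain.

The product distribution in such couplings depends on whether the sulfonyl-bound hydrazide nitrogen carries hydrogen during activation. When it does, the fragment can split and deliver mainly its N-terminal residue to the resin, so that nitrogen needs temporary Fmoc protection. In our fragment, benzyl already occupies the position. We will therefore couple directly.

The resin will be shaken with 0.125 mmol each of the acid, diisopropylcarbodiimide and HOBt in DMF for 18 hours at room temperature. After washing, we will run a Kaiser test for remaining amine and cleave a few milligrams of resin for LC-MS. The color test reports only amine consumption, so product identity will rest on the mass spectrum.

We will accept the coupling if the main peptide peak matches the calculated mass of the benzyl-bearing Alloc heptapeptide and little starting tetrapeptide remains. Substantial starting material will prompt a second coupling. Once the result is acceptable, we will cap with acetic anhydride, remove Alloc and continue the synthesis.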